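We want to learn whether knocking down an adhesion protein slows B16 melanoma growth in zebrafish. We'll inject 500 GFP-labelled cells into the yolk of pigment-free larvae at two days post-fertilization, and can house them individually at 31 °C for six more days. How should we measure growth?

Six days is long enough for groups to separate and converge again, and later losses can erase an early difference. In immunized mice, transferring more helper T cells can raise the share carrying a gut-homing receptor on day three, for unknown reasons, yet day five shows no difference. Your control grafts might similarly pull ahead and fall back, making the knockdown seem ineffective.

B16 burden in yolk can climb about 70% in three days and then fall abruptly, probably through host rejection. Experience differs among labs, and some yolk grafts never grow, so check yours against perivitelline injections at the same temperature. Image every day, summing area times mean fluorescence over all deposits. If the pilot peaks, fix that day for comparing growth and report later persistence separately. Otherwise, compare final burden relative to the start.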